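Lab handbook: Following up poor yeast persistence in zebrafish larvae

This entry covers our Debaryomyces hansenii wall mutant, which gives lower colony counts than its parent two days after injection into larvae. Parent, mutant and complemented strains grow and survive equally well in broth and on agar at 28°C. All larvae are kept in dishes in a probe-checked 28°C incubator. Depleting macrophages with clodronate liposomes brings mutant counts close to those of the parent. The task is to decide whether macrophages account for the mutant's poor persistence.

First consider whether the growth assay matched the host's temperature. In mice it may not, because they approach 38°C nightly and a mutant can pass at 37°C yet fail there. Cyclophosphamide can also cool mice by about 1°C, so relief from heat may resemble relief from immunity. Our larvae, however, take the temperature of their water. Treated or not, they sit at 28°C, where the mutant grows normally. No temperature series or warming control is needed, and the standard analysis applies.

1. Confirm the depletion by counting labelled macrophages in clodronate and control-liposome larvae. Partial depletion can leave part of the mutant's deficit in place.

2. Plate some larvae immediately after injection. Later differences only reflect persistence if the strains started at similar doses.

3. Run parent, mutant and complemented strains under both treatments, using at least three independent clutches. Clutches vary, so each should contribute to every group.

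4. Plate larvae individually at two days and convert the counts to log10, handling zero counts by a rule chosen beforehand. Burdens tend to vary by multiples, which makes the log scale appropriate.

5. For each treatment, calculate the deficit as mean log10 parent burden minus mean log10 mutant burden. This allows for any benefit that depletion gives to both strains.

6. Test the strain-by-treatment interaction, with clutch as a blocking factor, and report the change in deficit with its confidence interval. This asks directly whether the mutant gains more than the parent.

7. Check that the complemented strain behaves like the parent. This ties the phenotype to the deleted gene.

If depletion works, the deficit shrinks and complementation holds, report that macrophages contribute to the mutant's poor persistence.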